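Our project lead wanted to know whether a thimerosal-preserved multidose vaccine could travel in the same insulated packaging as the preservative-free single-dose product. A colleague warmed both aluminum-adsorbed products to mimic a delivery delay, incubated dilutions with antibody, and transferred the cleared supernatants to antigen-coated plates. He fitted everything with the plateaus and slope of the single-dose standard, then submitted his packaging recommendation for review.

The recommendation should wait, because this fit could make the multidose product look too robust. Transferred thimerosal can lower the signal ceiling and reshape the slope, apparently by acting on the coating antigen or antibody, and reduced signal is scored as surviving antigen. Dividing by starting values need not cancel this. Repeat the assay with unstressed 4 °C material of each exact formulation, including preservative. Take each product's logistic plateaus and slope from its own control, then calculate percent retained from the midpoints as 100 × control EC50/warmed EC50. Choose the packaging from those figures.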